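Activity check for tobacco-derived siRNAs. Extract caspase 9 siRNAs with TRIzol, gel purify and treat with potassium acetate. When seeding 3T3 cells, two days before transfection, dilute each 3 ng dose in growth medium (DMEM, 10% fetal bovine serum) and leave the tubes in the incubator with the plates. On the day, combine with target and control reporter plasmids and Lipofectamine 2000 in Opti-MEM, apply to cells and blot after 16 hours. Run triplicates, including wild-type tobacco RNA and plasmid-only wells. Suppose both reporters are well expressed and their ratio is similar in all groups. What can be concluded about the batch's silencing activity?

An unchanged reporter ratio would ordinarily suggest inactive siRNA. If that conclusion were wrong, the fault would have to lie in a step the controls cannot see. Good reporter expression shows that the plasmids entered healthy cells, but they were added fresh on the day. Wild-type RNA and plasmid-only wells should show no silencing whether or not RNA survives. Nothing establishes that intact siRNA reached the cells.

Working backwards leads to the dilution at seeding. Each 3 ng dose spends two days at 37°C in 10% fetal bovine serum before meeting any protective lipid. Serum contains ribonucleases, which ordinary heat inactivation does not reliably remove, and unprotected siRNA typically decays in it over minutes to hours. The 3′-terminal methylation of plant small RNAs hinders some exonucleases but does not prevent internal cleavage. Even a generous half-life of roughly six hours would leave less than 1% after 48 hours, or about 12 pg. Serum exposure during transfection matters much less, because the RNA is then complexed.

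Nothing can therefore be concluded about the batch's silencing activity. The doses were most likely destroyed before transfection, so active and inactive batches would give the same result. The assay should be repeated with stock kept frozen in nuclease-free buffer, diluted in serum-free Opti-MEM immediately before complexing. A short dose series and a validated synthetic siRNA against the same reporter would show whether 3 ng is sufficient and make any further negative result interpretable.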